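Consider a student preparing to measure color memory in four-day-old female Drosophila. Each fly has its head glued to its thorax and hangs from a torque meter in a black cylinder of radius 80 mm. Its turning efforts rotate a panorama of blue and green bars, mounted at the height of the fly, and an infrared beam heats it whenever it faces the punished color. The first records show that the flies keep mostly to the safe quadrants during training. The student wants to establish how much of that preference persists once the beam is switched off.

The bars should be raised before memory is measured. Eye level seems sensible because ommatidia are densest there, but on black, bars at or below that level can produce almost no memory. The same bars centered about 20° above the eye's equator are remembered much better. Retinal position appears to matter, although the mechanism is unknown. Flies can discriminate the bars and avoid heat at either height, so neither behavior shows that a layout works.

1. **Position the bars.** Use four alternating bars, 40° wide and 20° high, with centers 90° apart at +20° elevation. Height above the eye is R × tan(elevation), so the edges lie at 0.176R and 0.577R. With an 80 mm radius, these heights are 14.1 and 46.2 mm.
2. **Level each head.** Measure pitch under a scaled eyepiece, with the clamp oriented as in the rig. Frontal retinal elevation is approximately pattern elevation minus upward pitch, so a head tipped up 20° cancels the correction. Tipping heads down is only a partial substitute for raising bars, because lateral images barely move.
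3. **Pilot the elevation.** The recommended angle rests on young females of one strain in one apparatus. Test separate flies from −20° to +30° in 10° steps.
4. **Choose by memory.** With the heat off, calculate (safe time − punished time)/total time. Compare elevations with a Kruskal-Wallis test, then confirm the chosen position in fresh flies.

If memory remains weak, recheck the geometry and apply two diagnostics. First, Fourier-transform the pretraining heading histogram and calculate 2 × A180/(A120 + A72), where each A is the amplitude at that angular period. Values near one suggest no spontaneous pattern preference. Second, low-pass filter training torque at 6 Hz and count spikes more than three standard deviations from zero. Calculate (spike rate in punished quadrants − rate in safe quadrants)/overall rate. On black, this index tends to peak where memory does.

These recommended elevations do not transfer to white backgrounds.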